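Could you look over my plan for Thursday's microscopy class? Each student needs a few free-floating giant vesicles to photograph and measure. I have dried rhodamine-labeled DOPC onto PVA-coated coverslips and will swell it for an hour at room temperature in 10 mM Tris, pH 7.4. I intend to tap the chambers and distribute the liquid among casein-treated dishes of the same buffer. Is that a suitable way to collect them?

Giant vesicles form as water swells the PVA and lifts the lipid, and their shape depends on the buffer. With about 150 mM NaCl, they grow as crowded, attached domes that tapping releases in clusters, so sparse lipid and gentle pipetting are needed. Your buffer is just 10 mM Tris, in which DOPC grows as separate, closed spheres.

Go ahead as planned. Tap gently, transfer with a cut tip, and check one dish for single, clean rings before the students begin measuring.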